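Anyone truncating a protein would assume that once a deletion kills it, bigger deletions will too. I've been reading that removing a whole region can instead restore some of the activity lost by removing part, possibly because the leftover portion misfolds or gets in the way.

Something similar happens in infected mice, where depleting either of two T-cell subsets can lower survival while depleting both leaves it near normal. The reason is unknown, so I take only a pattern from the pair: halfway can be the worst place to stop.

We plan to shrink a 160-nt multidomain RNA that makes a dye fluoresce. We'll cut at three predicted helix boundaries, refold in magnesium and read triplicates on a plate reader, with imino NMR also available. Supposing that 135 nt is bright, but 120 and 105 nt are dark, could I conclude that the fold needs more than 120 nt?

I'd be inferring necessity from incomplete removals, whose residue can itself do the harm. Both dark RNAs might carry the same unpartnered strand, trapping the core in wrong pairs. They would match the partial protein deletions or singly depleted mice, and I'd overestimate the minimum. I could conclude only that those two constructs fail.

RNA can regain its native fold at shorter lengths, and one or two terminal nucleotides can make the difference without any warning from models or probing. That rests on slim evidence without magnesium, so here it needs testing. Since I can't identify a complete removal in advance, I'll make a 10-nt ladder and asymmetric cuts going below 105 nt. I'll score imino spectra alongside brightness, because darkness can't distinguish wrong pairs from lost ones. Between a fragment with extra peaks and a neighbour with missing peaks, I'll hold one end still and test every length.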